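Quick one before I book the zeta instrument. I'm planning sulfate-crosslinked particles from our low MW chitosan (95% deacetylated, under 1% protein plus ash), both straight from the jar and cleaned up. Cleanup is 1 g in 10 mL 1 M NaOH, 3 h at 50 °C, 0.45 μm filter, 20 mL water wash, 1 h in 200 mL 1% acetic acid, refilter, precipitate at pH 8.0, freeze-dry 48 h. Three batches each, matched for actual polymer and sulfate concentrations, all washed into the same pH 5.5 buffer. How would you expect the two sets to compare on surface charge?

I'd expect both sets to be positive, with about the same zeta potential within batch scatter. The charge depends on protonated amines and how much sulfate is bound to them, and you've matched polymer, sulfate and pH. Removing under 1% protein and ash should make little difference.

Could the alkali expose more amines? Substantial deacetylation usually takes roughly 40–50% NaOH near 100 °C, whereas yours is about 4% at 50 °C. Starting from 95%, even complete deacetylation would add only about 5% more amines. An hour in dilute acetic acid mainly dissolves the polymer, with little chain cleavage. You'll be making particles from essentially the same chitosan either way.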